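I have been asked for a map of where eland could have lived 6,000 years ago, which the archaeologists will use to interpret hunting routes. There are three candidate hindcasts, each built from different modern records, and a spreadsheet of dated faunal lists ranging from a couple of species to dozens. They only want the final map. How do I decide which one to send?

The map depends on a sound ranking. I'm tempted to test against rich faunas alone, but in Holocene African hartebeest hindcasts that lowers specificity, true skill statistic and AUC, while differences among training datasets persist. I should treat a drop as possible for eland too.

I'll freeze the predictions, score all sites, then rescore at rising minimum species counts up to about six, comparing candidates within each cutoff. I'll send the map that stays ahead, with all scores and prevalences attached, or send both contenders if the lead switches.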